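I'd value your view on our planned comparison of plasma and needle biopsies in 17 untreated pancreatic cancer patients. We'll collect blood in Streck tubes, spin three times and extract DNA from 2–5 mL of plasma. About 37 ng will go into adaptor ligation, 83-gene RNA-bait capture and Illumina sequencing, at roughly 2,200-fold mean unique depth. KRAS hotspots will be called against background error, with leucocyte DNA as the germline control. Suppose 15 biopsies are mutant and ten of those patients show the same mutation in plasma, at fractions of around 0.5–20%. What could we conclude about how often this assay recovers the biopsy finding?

The main thing to weigh is whether capture sequencing could miss scarce mutant molecules. Your 37 ng represents roughly 11,000 haploid genomes, of which about 2,200 are read at a typical position. Provided KRAS coverage is near that mean, a 0.5% variant gives about 11 mutant molecules, which should be readily callable against hotspot background. At 0.1% you would expect only two, so some of the five negative patients could well have tumour DNA below your limit. That would matter if you claimed they shed none, but you are asking how often this assay recovers the biopsy finding, and such misses properly count towards that rate.

False matches could instead inflate the rate, since a few KRAS substitutions dominate this cancer. However, background modelling, fractions of at least 0.5% and agreement on the exact variant make sequencing error an unlikely explanation. The leucocyte DNA also guards against clonal haematopoiesis, so I would not expect either to account for your matches.

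You could conclude that the assay recovered the biopsy KRAS mutation in 10 of 15 patients, or about 67%, with an exact 95% confidence interval of roughly 38–88%. The two patients without a biopsy mutation fall outside that denominator and should be reported separately. The estimate applies to this plasma input and depth, in untreated patients with a similar stage mix. Describe the other five as not detected, and give their KRAS depth alongside.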